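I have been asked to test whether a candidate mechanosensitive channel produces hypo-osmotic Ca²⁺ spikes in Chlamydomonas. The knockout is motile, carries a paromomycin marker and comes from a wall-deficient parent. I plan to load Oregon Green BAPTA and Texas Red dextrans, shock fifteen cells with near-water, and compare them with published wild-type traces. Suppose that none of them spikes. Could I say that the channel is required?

The cells would differ from my reference in more than the gene, because their background also lacks a whole structure. Background traits are easily treated as neutral conveniences, but if one already removes the response, every mutation placed on it will look essential.

The trait here is wall deficiency. Intuition says that it should make swelling easier to detect, but such strains appear to give no hypo-osmotic spikes, whereas half or more of walled cells do. This rests on little evidence, and might reflect either lost wall-membrane contacts or some other physiological difference. Either way, I could credit the channel with a silence that its parent shares. A good spike at 120 mM NaCl would vindicate only the dye, since wall-deficient cells can be especially responsive to salt. Also, zero out of fifteen leaves a 95% upper bound of about 3/15, or one responder in five.

So I couldn't make the claim. I need the knockout in a walled background, with a matched walled strain carrying the intact gene recorded alongside it. Both will get a rapid switch to deionized water with 50 µM CaCl₂. I will score green/red ratios above 1.03 times baseline for two or more consecutive frames, so that ordinary spikes of about 6% aren't discarded. Only if those walled controls respond will a flat knockout point to the channel.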